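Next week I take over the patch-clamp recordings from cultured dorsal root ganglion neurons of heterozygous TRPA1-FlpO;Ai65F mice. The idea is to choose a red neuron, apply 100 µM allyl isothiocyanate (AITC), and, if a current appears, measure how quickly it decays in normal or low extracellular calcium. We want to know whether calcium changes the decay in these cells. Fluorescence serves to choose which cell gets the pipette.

A reporter can be right about the cells it labels while missing most of the cells it ought to label. This cross behaves that way in dorsal root ganglia, where most AITC-responsive neurons carry no tdTomato, yet roughly eight or nine red neurons in ten respond.

The missed cells cause trouble whenever darkness is read as absence of TRPA1. If I were counting the TRPA1 population, or using nonfluorescent neighbors as negative controls, I would have to test labeled and unlabeled cells independently first.

My experiment uses the color only to find a likely responder. Both calcium conditions draw on red neurons, the conclusion concerns the cells I record, and nothing is being claimed about the dark ones. Each cell also shows me its own AITC current before it enters the analysis. At worst I'll spend a little longer searching the coverslip and lose the occasional recording to a nonresponder.

I need no extra cross for this. I'll patch red neurons and compare the decay times as planned.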